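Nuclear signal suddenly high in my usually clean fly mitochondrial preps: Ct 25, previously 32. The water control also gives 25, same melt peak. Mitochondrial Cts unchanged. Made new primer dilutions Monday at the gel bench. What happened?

You most likely contaminated Monday's nuclear primer dilutions with old PCR product from the gel bench. Water giving the same Ct and melt peak means the signal comes from the reaction ingredients, so your preps are probably as clean as ever. Seven cycles is roughly 100 times your usual nuclear signal, enough to hide it completely.

Less likely, the water, master mix or primer stocks are contaminated. Primer dimer from a dilution error is only worth considering if the peak differs from the true product in your older runs, usually by melting lower.

1. Set aside everything you diluted on Monday, including any mitochondrial primers and the water you used.

2. Move to a bench that never sees PCR products. Wipe it with fresh 10% bleach, leave it for ten minutes and rinse, since ethanol won't destroy DNA. Use fresh gloves, filter tips and pipettes that haven't loaded gels.

3. Make new dilutions from the stocks with unopened water.

4. On one plate, run triplicate water controls with Monday's primers and fresh mix, new primers and fresh mix, and new primers with your current mix and water. Include a previously clean prep and your recent preps using all fresh reagents.

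5. If only Monday's primers give a positive blank, discard them and carry on. If the current mix and water do, replace those. If every blank is positive, suspect the stocks, especially if you opened them at the gel bench, and reorder.

6. Should the signal survive new stocks and cleaning, switch to a different nuclear locus, whose primers can't amplify the old product.

You're back in business when the preps return to about 32 and the blanks are negative or at least five cycles later. Rerun any samples measured since Monday, because that much background can't be reliably subtracted, but don't remake the preps. Freezing the new primers in single-use aliquots will limit any future contamination to one plate.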